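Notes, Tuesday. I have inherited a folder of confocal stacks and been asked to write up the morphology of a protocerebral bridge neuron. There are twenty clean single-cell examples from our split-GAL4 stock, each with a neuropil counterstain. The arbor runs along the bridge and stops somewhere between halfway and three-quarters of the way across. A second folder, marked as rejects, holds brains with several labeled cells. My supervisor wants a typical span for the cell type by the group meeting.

I could average the twenty spans, but that would only describe the neuron in this stock. A driver can apparently truncate the cells it labels, and every additional brain would repeat the error. Even clean labeling cannot tell me that growth was normal.

First I'll divide each span by the bridge's length and locate the tips against the counterstain. Scattered endpoints that ignore glomerular boundaries would worry me, though tidy ones would prove nothing.

The rejects are useful because they may contain known cell types. I'll compare those with the same types in other lines. If several are short only in ours, the stock is implicated.

What matters most is seeing this neuron independently. I'll look in an electron microscopy reconstruction from another genotype, matching by soma, tract and other arbors, and leaving span out of the match. If it is partial there too, I'll accept that. If it crosses the whole bridge, I'll use the full span.

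The evidence for truncation is slim, so I won't guess a correction. Without a match, I'll report twenty cells from one line, with a span that may be an underestimate.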